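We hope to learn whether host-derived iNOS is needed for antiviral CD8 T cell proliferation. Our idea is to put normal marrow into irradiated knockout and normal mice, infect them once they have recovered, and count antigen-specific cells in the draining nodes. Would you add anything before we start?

Yes, add uninfected mice to every chimera group, plus unirradiated mice of both genotypes. After subcutaneous viral infection, transplanted iNOS-knockout hosts fail to trap lymphocytes and hold far fewer responding OT-I cells on day 4, whereas intact knockouts hold about twice the normal number. Low counts alone therefore cannot show that iNOS promotes division.

Using a fixed node set, calculate each group's infected-to-uninfected ratio of total cells. Then check whether specific counts shift the same way in chimeras and intact knockouts. If swelling is clearly reduced or the directions disagree, leave the host's role open in your report.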